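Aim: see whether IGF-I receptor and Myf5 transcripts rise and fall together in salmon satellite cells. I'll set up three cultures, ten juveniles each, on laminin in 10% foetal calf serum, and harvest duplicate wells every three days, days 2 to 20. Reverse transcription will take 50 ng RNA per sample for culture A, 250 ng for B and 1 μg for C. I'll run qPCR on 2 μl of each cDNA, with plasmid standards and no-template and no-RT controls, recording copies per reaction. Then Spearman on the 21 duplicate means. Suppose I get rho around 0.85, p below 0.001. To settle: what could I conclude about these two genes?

Let's start with what copies per reaction responds to. It reflects the transcript's share of the RNA, multiplied by how much RNA went into reverse transcription and how efficiently it was copied. We take 2 μl of every cDNA, so with equal reaction volumes, B supplies five times as much material as A, and C twenty times as much. That factor multiplies both genes together. Plasmid standards will faithfully report it, and clean no-template and no-RT controls won't reveal it.

Now let's imagine the genes are entirely unrelated and sketch one against the other. We get seven A points at bottom left, seven B points in the middle and seven C points at top right. If the clusters don't overlap, they occupy ranks 1 to 7, 8 to 14 and 15 to 21 on both axes. The variance between clusters is about 32.7 out of a total rank variance of 36.7, so random ordering within them gives an expected rho of about 0.89. Changes over time, or less efficient reverse transcription at 1 μg, could blur the clusters, but with steps of fourfold and fivefold, input alone could readily give us 0.85. The small p value doesn't help, because it tests for any association, including the one we built in.

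So we couldn't conclude from this result that IGF-I receptor and Myf5 rise and fall together, or that they don't. We should reverse transcribe the same amount throughout, say 50 ng, and normalise to reference genes shown to be stable from proliferation through differentiation. If the data were already collected, we could plot both time courses and correlate the seven points within each culture, where input is constant. Matching rises and falls in all three cultures, surviving normalisation, would support co-expression, though not regulation of one gene by the other.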